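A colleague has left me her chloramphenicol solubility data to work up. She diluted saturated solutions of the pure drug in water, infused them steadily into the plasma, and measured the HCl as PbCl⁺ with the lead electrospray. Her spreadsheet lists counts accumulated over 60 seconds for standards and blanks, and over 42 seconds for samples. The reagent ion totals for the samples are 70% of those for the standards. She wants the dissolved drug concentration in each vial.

Dividing the sample counts by 0.70 looks natural, but I should first ask why the totals are lower. Had phosphate consumed the reagent ions, that division would overshoot. With a chloride-selective metal like lead, recognizable from its formation constants in water, chlorine response falls only about a third as much as the reagent ions do. The PbH₂PO₄⁺ produced probably goes on ionizing HCl.

Here the counting times explain everything, since 42 divided by 60 is 0.70. Reagent counts per second are identical in samples and standards, so nothing has been depleted. A shorter acquisition cuts the counts of every steadily arriving ion by the same factor, including PbCl⁺.

The simple proportional correction is therefore right. I will divide each sample's PbCl⁺ count by 0.70, subtract the 60-second blank and read molar chlorine from her calibration. Then I will halve it, because chloramphenicol has two chlorine atoms, and multiply by her dilution factor. There is no matrix response to model.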